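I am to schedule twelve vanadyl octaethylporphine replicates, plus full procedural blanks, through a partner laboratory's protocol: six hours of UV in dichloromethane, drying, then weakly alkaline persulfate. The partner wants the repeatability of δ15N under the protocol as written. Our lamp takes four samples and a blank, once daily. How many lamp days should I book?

Solvent nitrogen is the obvious worry, but the blanks will track it.

I notice a slow pretreatment paired with a mild reagent, which can mean that time is being spent making up for the recipe. Indeed, 0.05 M persulfate in 0.5 M NaOH converts this dried pigment almost completely without UV, probably because it has base to spare. If I only needed nitrate from the standard, booking the lamp would waste days.

But the quantity requested is the scatter of this particular protocol, including whatever irradiation contributes. However well another recipe performs, it cannot change that number. Twelve replicates at four a day need three lamp days, so I will book three and follow the protocol.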